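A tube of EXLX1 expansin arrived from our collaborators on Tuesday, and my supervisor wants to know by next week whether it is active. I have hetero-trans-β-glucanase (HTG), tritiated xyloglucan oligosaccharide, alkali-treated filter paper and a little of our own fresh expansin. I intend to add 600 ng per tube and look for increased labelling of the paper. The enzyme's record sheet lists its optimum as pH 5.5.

That optimum could make good expansin look dead, since stimulation is insignificant at pH 5.5, strongest at 4.5 and moderate at 6–6.8. The evidence is slim, so I will check our fresh protein at 4.5, 5.5, 6 and 6.8, dividing blank-corrected counts with expansin by those without. I will test the shipment wherever that ratio is reproducibly highest and counts comfortably exceed background, probably at 4.5. Every tube gets 0.33 mg/ml bovine serum albumin, because real stimulation survives it, whereas without it any protein might raise the counts.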